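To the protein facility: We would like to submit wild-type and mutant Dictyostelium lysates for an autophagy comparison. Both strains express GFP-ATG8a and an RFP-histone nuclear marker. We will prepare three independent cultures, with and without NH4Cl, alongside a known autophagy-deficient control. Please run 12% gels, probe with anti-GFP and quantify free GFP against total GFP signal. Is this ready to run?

Thank you for the details. Your score relies on a single fragment, so we checked whether degradation could proceed without releasing it. A fragment that needs an extra processing step can make active cells appear idle.

That is a concern in some red-and-green strains. When the two colours are fused in RFP-GFP-ATG8a, NH4Cl-treated cells can remove ATG8a and leave a 54 kDa RFP-GFP pair. Free GFP then reads near zero in every strain, concealing defects.

Your RFP, however, is on a separate protein. The autophagy reporter carries only GFP, and free GFP is the established product for that design.

Please send the samples as planned. We will measure the band near 27 kDa and the full-length GFP-ATG8a, subtract background, and report free GFP as a fraction of their sum for each lane.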